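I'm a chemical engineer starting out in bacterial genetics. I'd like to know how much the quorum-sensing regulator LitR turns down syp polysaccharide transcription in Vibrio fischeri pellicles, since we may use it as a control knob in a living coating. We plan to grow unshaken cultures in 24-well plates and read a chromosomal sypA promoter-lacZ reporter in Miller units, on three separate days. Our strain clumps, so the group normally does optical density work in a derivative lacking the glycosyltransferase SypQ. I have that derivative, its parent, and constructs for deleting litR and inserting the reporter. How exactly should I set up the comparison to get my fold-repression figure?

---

What does the number need to describe? It should describe LitR's effect in a pellicle, since the coating will contain matrix. The convenient route is to compare litR intact and deleted in the sypQ derivative. That gives clean optical densities.

Is removing SypQ neutral, though? It acts downstream of transcription, so at first it seems so. But it stops clumping by disrupting the polysaccharide that holds the pellicle together. Cells packed at the surface see different oxygen and autoinducer levels from dispersed cells. LitR levels depend on quorum signals. Interrupted polysaccharide assembly might also stress the envelope and alter signaling. So the derivative could shrink or even hide the effect. I can't be sure it will, but I wouldn't assume the ratio transfers.

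Can I just use the parent? Clumps distort optical density, which is the denominator in Miller units. If the litR mutant clumps more, that error could look like regulation. This is fixable, because I can normalize to protein instead.

What about reporter copy number or daily variation? A chromosomal reporter and three independent days handle those reasonably well.

So what would I build? I would make four strains: the parent, the litR deletion, the sypQ derivative and the double mutant. Each gets the reporter at the same site, leaving the native syp promoter intact. I would grow them side by side, unshaken, in triplicate wells with matched medium, inoculum and temperature. At one fixed time after pellicles form, I would harvest whole wells and lyse them thoroughly. Then I would measure LacZ activity per milligram of protein, using washed cells so medium peptides don't count.

Which ratio do I report? For each day and background, I divide activity without LitR by activity with it. I then take the geometric mean across days, with its spread. The parent ratio is your fold repression. The sypQ ratio only shows whether that shortcut is usable later.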